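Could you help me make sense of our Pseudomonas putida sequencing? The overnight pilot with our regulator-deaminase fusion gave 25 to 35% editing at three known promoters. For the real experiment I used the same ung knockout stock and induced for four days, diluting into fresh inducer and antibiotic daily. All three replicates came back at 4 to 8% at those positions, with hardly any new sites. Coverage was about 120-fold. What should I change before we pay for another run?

Go back to overnight induction with fresh transformants. Four days was most likely too long, since editing by these fusions can peak at around a day and then fall across targets despite fresh inducer. The probable reason is that edited cells are outgrown. Mutations in promoters and genes can slow growth, and even a harmless edit declines if its carriers have costly ones elsewhere, so your construct may be fine. Cells that have lost fusion activity could also have taken over, since antibiotic selects only for the marker, or induction may have been poor from the outset. Your coverage is ample to see a drop this large.

To tell these apart, Sanger sequence the known promoters from any saved daily samples. Editing that rises and then falls indicates takeover, whereas consistently low editing points to the inducer or starting culture. Also sequence plasmids from several day-four colonies, looking for insertions, deletions or mutations in the fusion and its induction system. If they are intact and still edit in fresh cells, suspect the cost of the edits or, less likely, host suppressors.

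Before paying again, find the peak in your strain by running three independent transformants, sampling at 0, 8, 16, 24 and 48 hours. Keep precultures uninduced, and try a lower inducer dose alongside. Induce at an OD600 of about 1.0 and dilute fivefold into fresh inducer every 12 hours, allowing enough replication to fix edits with little competition. Freeze pellets throughout and submit the point with the highest editing, with a deaminase-only control.

For weaker sites, deeper sequencing is a better investment than longer induction, since 2% editing gives only two or three reads at 120-fold.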